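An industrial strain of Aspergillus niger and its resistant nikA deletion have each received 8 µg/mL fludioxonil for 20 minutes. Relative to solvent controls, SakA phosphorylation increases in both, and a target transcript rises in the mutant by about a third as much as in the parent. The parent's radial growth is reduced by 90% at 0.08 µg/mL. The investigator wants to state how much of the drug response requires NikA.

Repeat the comparison with solvent and 0.08, 0.8 and 8 µg/mL, and assess NikA at the lowest doses that clearly activate the parent. The reason follows from how the signal is generated.

Let x be concentration divided by the parent's IC90, its 90% growth-inhibitory dose. These treatments give x = 1, 10 and 100. As an illustration, let the parent's rise above baseline be N(x) + A(x), where N passes through NikA and A takes an alternative route. The mutant retains only A(x), which its growth resistance does not measure. The fraction lost on deletion is then:

D(x) = 1 − mutant rise/parent rise = N(x)/[N(x) + A(x)].

If the alternative route needs excess drug, A is negligible at low x and D approaches one. At high x, N levels off while A grows, so D falls. The present value, about two thirds, thus describes only x = 100 and may conceal complete dependence lower down.

The routes need not add exactly, and the onset of bypass can vary with culture conditions. Report the measured range of dependence for both phosphorylation and transcripts.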